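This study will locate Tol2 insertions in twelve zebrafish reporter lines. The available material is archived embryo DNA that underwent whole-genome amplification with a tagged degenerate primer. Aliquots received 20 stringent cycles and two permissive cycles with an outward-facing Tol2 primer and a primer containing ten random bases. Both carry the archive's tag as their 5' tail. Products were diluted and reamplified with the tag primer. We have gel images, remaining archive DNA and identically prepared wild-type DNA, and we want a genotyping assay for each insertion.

The archived fragments already carry the tag at both ends. The tag primer can therefore amplify them whether or not they contain Tol2, and we will apply conventional enrichment and nesting before calling any junction.

With untagged genomic DNA, this cycling program could justify skipping those steps. An unrelated fragment would have to acquire its tails through two inefficient degenerate primings, while a junction would need only one, so a count of possible binding sites would exaggerate the background. Here, unrelated fragments need no such events. Reducing the permissive cycles cannot remove tails that are already present.

The analysis will proceed as follows.

1. We will treat the existing bands as unassigned and will not use them to count insertions.
2. We will copy outward from Tol2 in the archive DNA by linear extension with a biotinylated primer that lacks the tag.
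3. We will remove unused primer, capture the extension products on streptavidin beads and wash under denaturing conditions to deplete unrelated fragments.
4. We will amplify the captured strands with an untagged nested Tol2 primer and the tag primer, then dilute and repeat with a second Tol2 primer nearer the element's end.
5. We will process wild-type DNA and water in parallel and include reactions with only the tag primer. Products shared with these controls will be excluded.
6. We will sequence the remaining products and require Tol2 sequence to continue from the innermost primer through the terminus into zebrafish DNA.
7. We will align the flanks to the reference genome and report those with several equally good matches as unplaced.
8. We will test each placed junction with a flank primer and a Tol2 primer, repeating the test on unamplified DNA when it becomes available, because whole-genome amplification can create chimeras.

Confirmed primer pairs will become the genotyping assays. Since the archive may cover the genome unevenly, the number of insertions reported for each line will be a minimum.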